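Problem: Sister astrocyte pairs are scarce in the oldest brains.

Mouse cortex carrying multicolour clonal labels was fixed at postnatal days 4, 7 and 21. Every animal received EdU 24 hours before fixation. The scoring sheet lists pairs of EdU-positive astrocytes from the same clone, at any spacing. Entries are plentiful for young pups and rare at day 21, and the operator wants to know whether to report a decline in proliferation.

Diagnosis: A quick tally based on adjacency alone would overstate division in the oldest animals. Later-born sisters tend to stay close, so something like one labelled astrocyte in five can have a sister beside it even after proliferation has largely ended. That difficulty arises when position is used to infer a cell's age.

Here, entry on the sheet requires EdU given a day before fixation. Sisters that settled together earlier and stopped cycling are unlabelled by EdU and are left out. Because any spacing is accepted, faster dispersal in young pups does not distort the count either. The pairs represent recent divisions, and their scarcity at day 21 is expected.

Action: Proceed with the normal analysis. For each animal, calculate 100 × cells in EdU-positive sister pairs / lineage-labelled astrocytes examined. Use the same detection threshold and range of cortical depths throughout, and compare ages with the animal as the unit. Report the drop as a decline in proliferation, stating the 24-hour interval in the legend.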